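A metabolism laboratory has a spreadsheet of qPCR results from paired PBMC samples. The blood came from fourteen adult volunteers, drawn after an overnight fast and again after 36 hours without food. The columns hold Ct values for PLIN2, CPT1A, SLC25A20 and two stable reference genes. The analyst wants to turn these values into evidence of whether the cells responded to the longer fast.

Fasting liberates fatty acids, which activate PPARα and raise its target transcripts. That reasoning fails in mouse PBMCs at 24 hours, where decreases in Srebf1, Insig1 and Scd1 serve instead. These donors are human, so the usual panel stands.

Each PCR cycle approximately doubles the product, making starting abundance proportional to 2^(−Ct). Subtracting mean reference Ct corrects for input and gives ΔCt. Subtracting overnight from 36-hour ΔCt gives ΔΔCt, so fold change is 2^(−ΔΔCt). Expect values above one. Since laboratories report mixed results, check that the rise holds across these volunteers.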